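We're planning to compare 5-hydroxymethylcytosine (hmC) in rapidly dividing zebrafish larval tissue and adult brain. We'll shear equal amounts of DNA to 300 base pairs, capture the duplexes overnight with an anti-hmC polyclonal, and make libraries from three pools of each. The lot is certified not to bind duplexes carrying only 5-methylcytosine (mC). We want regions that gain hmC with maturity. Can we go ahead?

Most people would worry about abundant mC being captured by mistake, but your lot's certification covers that.

My concern is that a single binder must total up a mark whose context may differ between samples. If it sees only certain contexts, a change in their mix masquerades as a change in quantity. Antithrombin, used to detect one kind of sulfate on cell-surface sugars, recognises only some motifs bearing it, so its binding can disappear while most of that sulfate remains.

For you, the context is the cytosine across the CpG. Replication leaves hmC facing unmodified C, so dividing tissue may hold more of that pairing. If it is missed, the larvae will read low and you'll exaggerate the adult gain.

At least one polyclonal does miss it, binding hmC/mC and hmC/hmC but hardly hmC/C, even at high concentration, while also passing the mC-only test. Nobody knows why, and for your lot on fish DNA this is only a suspicion. To test the lot, make matched single-CpG duplexes carrying hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C. Incubate about 0.75 nM probe overnight at 4°C with antibody at 1:100 and 1:200 and a few micromolar competitor duplex, then compare shifts on a cold native gel. For the survey itself, ligate adapters first, denature before capture, and include an IgG control.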